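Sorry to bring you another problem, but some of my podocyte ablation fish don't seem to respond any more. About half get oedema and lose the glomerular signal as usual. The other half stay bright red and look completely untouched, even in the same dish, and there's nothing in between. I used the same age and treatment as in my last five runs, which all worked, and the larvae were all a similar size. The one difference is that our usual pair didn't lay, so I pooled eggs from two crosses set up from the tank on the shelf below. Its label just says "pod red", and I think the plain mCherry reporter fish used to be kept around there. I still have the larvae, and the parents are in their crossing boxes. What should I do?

Most likely one of your crosses carried the plain mCherry reporter, so its larvae are red but have no nitroreductase. An all-or-nothing split in one dish fits that well, and the responders show that your drug works.

Keep the parents separate and label them now. Fin-clip all four and run a PCR for nitroreductase, along with about eight responding and eight unaffected larvae. Include a known ablation fish as a positive control and an mCherry reaction to check the DNA. I expect the unaffected larvae to have mCherry only. If they also have nitroreductase, check the line's identity and sequence the insert.

If you have no primers, outcross each parent to wild type and treat about 20 red larvae per clutch in separate dishes. This also reveals any parent carrying both transgenes, as only some of its red offspring will respond.

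I would leave this run out of your main data and repeat it with your usual pair or verified carriers. There is no need to change the dose. Tell whoever manages the stocks that the tank may be mixed, and relabel it with the full line name once the fish are genotyped. Keeping clutches separate and verifying a couple of backup pairs will protect you next time yours don't lay.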